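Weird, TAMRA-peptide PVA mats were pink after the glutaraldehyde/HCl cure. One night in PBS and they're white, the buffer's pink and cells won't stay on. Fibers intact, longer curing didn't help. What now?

Your peptide most likely washed out, taking the cell adhesion with it. Acidic glutaraldehyde crosslinks PVA without securing the peptide, so longer curing or extra peptide won't help. Free dye could also turn the buffer pink, and HPLC against your stock would distinguish them.

Put freshly cured mats straight into 1 M NaOH (corrosive) for 12 hours at room temperature, before any water, PBS or quench. Then wash with medium until the pH stays at that of fresh medium. This retains short peptides in PVA/glutaraldehyde fibers spun with 0.2% poly(acrylic acid), though the mechanism, retention over weeks and suitability for other formulations are uncertain.

Repeat your PBS soak and check that the fluorescence stays in the mat, with a dye-only alkali control. Compare attachment against NaOH-treated plain mats after shaking at 50 rpm for 10 minutes.

If that fails or your peptide is alkali-sensitive, couple it after curing. Wash and dry plain crosslinked mats, exchange into anhydrous acetone, and activate with about 20 mg/mL carbonyldiimidazole for an hour. Rinse in dry acetone, then add peptide at 0.1 to 0.5 mg/mL in bicarbonate buffer, pH 8.5, overnight. Avoid Tris, which competes. Quench with ethanolamine and wash thoroughly.

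Coupling needs a free amine, and TAMRA often occupies the N-terminus. If there's none, or the lysines are needed for binding, use a cysteine-tagged version on maleimide-functionalized PVA.

Run an unactivated mat alongside and soak both in PBS for several days. Only the activated one should stay pink. If you need cells growing in the meantime, try a polydopamine coating followed by laminin or fibronectin.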